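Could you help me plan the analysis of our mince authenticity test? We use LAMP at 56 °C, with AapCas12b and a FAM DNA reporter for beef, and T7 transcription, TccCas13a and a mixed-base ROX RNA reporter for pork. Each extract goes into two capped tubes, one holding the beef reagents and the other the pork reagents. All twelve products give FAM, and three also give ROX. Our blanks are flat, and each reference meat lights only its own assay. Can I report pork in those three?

Yes, you can read each assay against its own controls.

With this enzyme pair, I would hesitate if the detection reagents shared a tube. Activated AapCas12b can cut mixed-base RNA reporters, although it spares poly(U), so beef alone could then produce an apparent pork signal. Laboratories differ on whether this happens, and if you ever merge the assays, you should first run beef alone and watch ROX. In your present layout, AapCas12b is capped inside another tube and never touches the RNA reporter.

My plan is therefore the ordinary one.

1. Confirm that the reference meats and blanks behaved properly in every run that you intend to report.
2. Subtract each assay's no-target background from its sample readings.
3. Apply your established threshold for each assay.
4. Report pork DNA as detected in the three products if they clear that threshold, with whatever confirmation your laboratory normally requires.

Keep TccCas13a and its current reporter, since nothing here calls for a redesign or an extra reporter screen.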